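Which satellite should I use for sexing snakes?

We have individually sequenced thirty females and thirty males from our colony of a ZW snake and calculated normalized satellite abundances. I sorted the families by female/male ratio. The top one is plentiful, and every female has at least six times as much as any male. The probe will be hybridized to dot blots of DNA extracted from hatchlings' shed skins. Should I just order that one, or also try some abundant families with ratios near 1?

Order the top-ranked family, and skip those near 1.

Unbiased families deserve a share of the probes when you are trying to distinguish Z from W on chromosome spreads. A microscope can separate a W block from the autosomal copies that dilute its ratio, and it can show equal amounts sitting on different arms.

Your probe is going onto extracted DNA. A dot blot adds up copies across the whole genome, just as your read counts do, so the ratio measures the very contrast your assay will use. A family with equal totals in both sexes will give similar dots wherever its copies lie.

With only one or two animals per sex, you would also worry that the leader was a chance autosomal polymorphism. Its consistent separation of so many females and males from your own colony makes that very unlikely.

Proceed with ordinary assay validation. Load equal amounts of DNA, include a loading control, and set the threshold with shed skins from adults of known sex before scoring the hatchlings.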